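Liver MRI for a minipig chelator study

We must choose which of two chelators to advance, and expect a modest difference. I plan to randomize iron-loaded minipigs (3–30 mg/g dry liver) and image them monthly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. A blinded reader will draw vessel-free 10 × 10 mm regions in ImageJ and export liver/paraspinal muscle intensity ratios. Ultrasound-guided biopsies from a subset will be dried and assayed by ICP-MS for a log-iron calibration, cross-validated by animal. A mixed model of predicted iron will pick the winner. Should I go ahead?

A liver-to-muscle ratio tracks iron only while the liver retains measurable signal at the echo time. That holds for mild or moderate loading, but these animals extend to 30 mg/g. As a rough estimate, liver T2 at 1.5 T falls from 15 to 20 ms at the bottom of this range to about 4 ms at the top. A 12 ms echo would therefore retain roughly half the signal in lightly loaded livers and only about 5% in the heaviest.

That is dim, but 8 mm slices give a reasonable prospect of usable signal, and any flattening would show in the biopsy calibration.

The denominator needs the same scrutiny. What does dividing by muscle remove, and what does it add? It cancels scale changes shared by both tissues, but with one scanner, a body coil, fixed gain and scaling, and weekly phantom checks, there should be little to cancel. Meanwhile, the ratio inherits all variation peculiar to muscle. With a T1 near one second, muscle recovers only about a quarter of its magnetization in 300 ms, so its signal is weak and sensitive to differences in composition. Division could therefore add more scatter than it removes, obscuring a modest difference between chelators. Cross-validating only the ratio would never show that a more precise measure was available in the same images.

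The study can go ahead with the liver and muscle means exported separately. Regress log biopsy iron on plain liver signal as the default, and compare it with the ratio by prediction error over 3 to 30 mg/g, leaving out whole animals. Since the size of the penalty is uncertain, keep the ratio only if it predicts better, and fix that choice before unblinding the arms.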